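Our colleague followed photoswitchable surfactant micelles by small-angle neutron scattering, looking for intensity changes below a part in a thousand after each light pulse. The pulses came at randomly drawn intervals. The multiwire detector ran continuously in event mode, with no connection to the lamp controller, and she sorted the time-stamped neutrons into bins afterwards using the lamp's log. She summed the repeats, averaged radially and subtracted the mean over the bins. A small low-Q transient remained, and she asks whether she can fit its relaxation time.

The time bins in this experiment were made in software, after a free-running detector had recorded the neutrons. That settles the main concern about so small a signal.

When a trigger steps a multiwire detector through a repeating set of frames, the readout can impose its own pattern of several parts in 10,000. The pattern recurs at the same point in every cycle, survives subtraction of the mean, and can spread from beam spots into low-Q data. Such measurements need an identically cycled and framed blank, whose time-dependent part is subtracted.

Here the detector had no frame sequence and received no trigger. Because the pulses came at random intervals, any periodic behaviour in its electronics falls at unrelated delays and averages away as repeats accumulate. A blank run to correct for framing would have nothing to correct.

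Her reduction is appropriate. She should fit ΔI(Q,t) = A(Q)exp(−t/τ) + B(Q), weighted by the counting errors, with B absorbing the offset left by subtracting the mean. If the residuals show no structure, she can report τ with its uncertainty.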